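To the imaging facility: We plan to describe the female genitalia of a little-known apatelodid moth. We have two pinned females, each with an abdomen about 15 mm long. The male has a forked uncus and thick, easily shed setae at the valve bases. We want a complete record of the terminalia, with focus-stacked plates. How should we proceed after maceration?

Your male has detachable parts, so your females may carry material that is merely lodged in them. Preparation tends to remove whatever is least firmly held, while the sturdy remainder looks complete. Cell biologists meet this when isolating nuclei: a loosely bound gene regulator washes out, although the tightly bound control proteins stay.

In another family, Mimallonidae, pouches beside the papillae anales can hold setae apparently received from the male, and simply extending the segments can expel most of them. The evidence is slight, and for your moth this is only a suspicion, but your plates could show a full pouch as empty.

Give each female a clean dish and tools never used on the male. We will photograph the terminalia submerged and still retracted, dorsally and ventrally, before any brushing or flushing. Then extend slowly, saving anything expelled by side for comparison with the male's setae. Repeating the photographs should reveal any loss. If no pouches or lodged material appear, clean as usual.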